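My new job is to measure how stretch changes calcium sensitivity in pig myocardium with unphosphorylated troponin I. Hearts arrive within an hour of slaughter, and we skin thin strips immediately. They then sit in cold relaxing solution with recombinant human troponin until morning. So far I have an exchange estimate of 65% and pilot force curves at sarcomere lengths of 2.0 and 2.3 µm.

That relaxing solution contains ATP, and strips this fresh probably retain working kinases. I cannot assume that only 35% of the original phosphate will be there. Rat muscle handled this way can end up close to 1 mol Pi/mol, although the mechanism is inferred and pig may behave differently.

I will blot fresh and exchanged strips on Phos-tag gels beside pig and human standards, calculating (1P + 2 × 2P)/(0P + 1P + 2P). Unless the level is already low, I need phosphatase as my final preparation step, since inhibitors would leave existing phosphate untouched.

Each mounted strip will get three ATP-free rigor washes, followed by three without EGTA and with 1 mM MnCl₂. Next comes an hour in that buffer at room temperature with lambda phosphatase at 3,000 units/mL. After three relaxing washes of ten minutes each, I will set the length and start recording. A time-matched strip should read under 0.1.

Myosin-binding protein C and the regulatory light chain will also be affected, so my conclusions will describe broadly dephosphorylated muscle.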